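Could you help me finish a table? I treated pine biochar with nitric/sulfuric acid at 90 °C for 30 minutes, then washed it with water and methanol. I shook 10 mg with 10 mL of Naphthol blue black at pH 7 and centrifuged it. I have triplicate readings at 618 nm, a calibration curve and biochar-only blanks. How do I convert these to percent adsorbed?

Leave that column empty for now. Even well-washed, harshly oxidized biochar can release material that apparently binds dissolved dye, red-shifting it about 35 nm and mimicking uptake. Your blanks remove only that material's color.

Scan the supernatant, blank and dye-only control. Compare peak position and shape after blank subtraction, and check that dye spiked into solid-free blank reads like your standards. If everything agrees, use 100 × (control concentration − residual concentration)/control concentration. If the band shifts, report that and give no percentage, even from the new peak, since bound dye may absorb differently.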